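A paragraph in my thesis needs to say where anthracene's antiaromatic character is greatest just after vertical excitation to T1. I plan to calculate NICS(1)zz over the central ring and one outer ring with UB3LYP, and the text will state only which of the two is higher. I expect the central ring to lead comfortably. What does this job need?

The step that counts is comparing the two rings within one calculation, since all I'm claiming is their order. I'll put both probes 1 Å above the ring centres in a single UB3LYP-GIAO job, reverse the signs of the zz shieldings, and see which is more positive.

Does the known disagreement between methods touch this? For this triplet, UB3LYP lands around 10–30 ppm above full π-space CASSCF. That matters when someone gives the outer rings a label of their own, because they can then look weakly antiaromatic, nonaromatic or weakly aromatic depending on the method. For that claim I would run UHF too and report the label as method-dependent.

My paragraph only ranks them, though. UB3LYP, UHF and CASSCF all make the central ring the more antiaromatic, so the sentence holds whichever is closest to reality. Further calculations would leave it unchanged.

I'll run the one UB3LYP job, make my normal convergence and state checks, and write that the antiaromatic character is greatest in the central ring.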